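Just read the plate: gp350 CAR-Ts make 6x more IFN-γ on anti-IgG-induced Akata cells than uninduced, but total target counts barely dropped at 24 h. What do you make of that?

That looks like a response to gp350, and flat total counts are what I'd expect even with good killing. Anti-IgG usually drives only a minority of Akata cells through to gp350 expression. If 10% are positive and you kill half, the total falls by just 5%, which disappears into counting noise and growth of the latent cells.

Next time, count the lytic cells specifically. Induce for about 24 hours, wash, and coculture at 1:1 and 5:1 with dye-labelled targets. At 6 and 24 hours, use counting beads and a viability dye to measure surviving gp350-positive cells. Add an intracellular lytic marker such as VCA or BZLF1, because the CAR can mask or strip gp350. Compare against induced targets with untransduced T cells, since lytic cells also die on their own.

Induced cells keep releasing gp350-bearing virions after washing, and these may trigger the CAR, so IFN-γ alone doesn't establish cell recognition. Test CAR and untransduced cells with virions purified from induced supernatant, without targets. Also include CAR-Ts with anti-IgG alone if your spacer is IgG-derived, as leftover antibody could crosslink the CAR and explain the IFN-γ without any gp350 recognition.

Selective loss of lytic cells would mean the CAR is working. If they persist, check CD107a and test a uniformly gp350-positive transfected line. Good killing there points to antigen density or resistance in lytic Akata cells, while poor killing points to the construct or T cell product.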